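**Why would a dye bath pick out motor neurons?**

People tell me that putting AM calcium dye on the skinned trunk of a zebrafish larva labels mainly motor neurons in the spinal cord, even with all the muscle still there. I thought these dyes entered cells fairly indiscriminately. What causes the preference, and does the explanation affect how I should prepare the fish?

**Best answer:** The preference is real, but its cause hasn't been settled. In the midbody at 4–6 days, Rhod-2 AM enters some 85% of genetically marked motor neurons, and only about 5% of the cells it fills lack the marker. Sensory neurons are reported not to load strongly.

Motor neurons might collect dye through their axons in the muscle. Alternatively, dye might diffuse into the cord and enter the cell bodies directly. You would follow the same procedure in either case, and cutting down to the nerves would add tricky surgery to something that already works.

Take up 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO. Anesthetize the fish, strip the midbody skin from each side, incubate for an hour in a 1:50 dilution, and rinse well in zebrafish Ringer's. Calcium Green-1 AM gives swimming signals once the anesthetic is out, though its selectivity can't be assumed identical to Rhod-2's.

For older animals or another region, first compare Rhod-2 against a motor neuron GFP marker. For the midbody at 4–6 days, leave the muscle on and load Calcium Green-1.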